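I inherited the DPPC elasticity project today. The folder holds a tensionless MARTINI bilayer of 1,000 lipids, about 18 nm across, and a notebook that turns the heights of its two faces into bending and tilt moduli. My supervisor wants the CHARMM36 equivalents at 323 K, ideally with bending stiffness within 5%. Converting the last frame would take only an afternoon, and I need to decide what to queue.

I need a wider membrane first. CHARMM36 leaflets lose their shared motion around qd = 0.82 nm⁻¹, against MARTINI's 1.1. Keeping q < 0.9qd leaves this box only three magnitudes, roughly 0.35, 0.50 and 0.71 nm⁻¹. I need more than three, because qd must float alongside both moduli when I fit the leaflet cross-spectrum as L²q⁴C(q)/kT = (1/κ + q²/κθ)[1 − (q/qd)⁴]. Extra time adds no wavevectors. I'll build 1,800 lipids (side L ≈ 24 nm), allow upwards of a microsecond for the slow undulations, and recount using my fitted qd.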